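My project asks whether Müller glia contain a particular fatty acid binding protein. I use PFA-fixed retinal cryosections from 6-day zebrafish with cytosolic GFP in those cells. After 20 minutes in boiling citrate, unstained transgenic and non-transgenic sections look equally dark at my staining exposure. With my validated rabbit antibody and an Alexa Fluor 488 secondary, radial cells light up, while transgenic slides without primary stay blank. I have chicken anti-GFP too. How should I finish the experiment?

Keep your 488 stain and read it as antibody signal. A reporter creates false positives when it is still fluorescent after retrieval and shares the target's channel, as can happen with YFP or DsRed. Your boiled transgenic sections are as dark as non-transgenic ones at the relevant exposure, so the GFP is quenched and that channel is available. Quenching is not consistent across laboratories, which makes that comparison worth repeating if you change line, age or fixation.

Collect the target images with DAPI now, and photograph the no-primary slides at matching settings. Then bring back the glial label with chicken anti-GFP and a cross-adsorbed anti-chicken secondary. Do this last, because the boosted signal can be difficult to remove. A far-red secondary will spare you from bleaching the green dye.

Align the two sets of images on the nuclei and score overlap in single optical sections from several larvae. Where the radial staining coincides with anti-GFP, you can report the protein in Müller glia.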